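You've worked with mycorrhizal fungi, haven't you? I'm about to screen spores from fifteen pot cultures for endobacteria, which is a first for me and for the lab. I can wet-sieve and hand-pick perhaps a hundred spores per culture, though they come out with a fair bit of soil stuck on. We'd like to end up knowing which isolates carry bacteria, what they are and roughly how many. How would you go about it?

I haven't worked at a bench, but I'd use PCR on cleaned spores for presence, sequencing for identity and qPCR for numbers. Expect mainly Moeniiplasma, the widespread Mollicutes-related endobacteria, and Glomeribacter in Gigasporaceae.

1. Spin sievings through 50 to 60% sucrose and rinse promptly. Pick healthy, intact spores, keeping morphotypes separate.
2. Shake in 0.05% Tween 20 until visibly clean, since soil shields contaminants. Treat with 2% chloramine T plus 0.02% streptomycin for 15 minutes, then rinse five times.
3. Crush three pools of ten spores per culture and extract into about 30 µl each. Include final rinses, extraction blanks and ideally a known carrier, such as Gigaspora margarita BEG34.
4. Run published PCRs for both groups, universal 16S for anything else, and a fungal PCR to show that extraction worked.
5. Sequence the positives. Moeniiplasma often gives mixed Sanger traces, so plan on cloning or amplicon sequencing.
6. Run group-specific qPCR against plasmid standards, reporting gene copies per spore.
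7. Crush ten fresh spores in SYTO 9 to look for bacteria in the cytoplasm, and fix twenty for FISH. Treat unexpected taxa as surface contaminants until FISH places them inside.

Freeze the remainder for retesting negatives, or for single-spore PCR to estimate prevalence. Practise on your most plentiful culture first, and crush under the dissecting scope, because spores readily dodge the pestle.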